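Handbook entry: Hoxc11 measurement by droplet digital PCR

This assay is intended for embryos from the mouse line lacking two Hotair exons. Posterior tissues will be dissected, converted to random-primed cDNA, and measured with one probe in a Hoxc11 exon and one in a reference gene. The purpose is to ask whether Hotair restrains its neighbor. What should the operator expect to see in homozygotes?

Expect modestly more Hoxc11 RNA in some tissues. This allele also extends a normally short transcript as far as Hoxc11, although the gene is divergent from Hotair. An exon probe counts any RNA spanning its target, so a higher reading cannot establish lost repression.

1. Match embryo stage, dissection boundaries and linked background, because each can shift expression independently.
2. Reserve RNA from an affected tissue for stranded, rRNA-depleted sequencing of both genotypes. View unique coverage through both flanking genes, because a single amplicon cannot show where transcription begins.
3. Assay retained sites between the breakpoint and Hoxc11 using strand-specific reverse transcription, because random priming discards direction. Include no-RT controls to expose genomic DNA.
4. Link the deletion junction to Hoxc11 with long reads or strand-specific RT-PCR, because separate positive sites could represent separate RNAs.
5. Record a confirmed extension as a candidate cause, since an effect on Hoxc11's own promoter is also possible. Enter the result as "Hoxc11 RNA is increased by this allele," and propose terminator restoration as the first follow-up.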